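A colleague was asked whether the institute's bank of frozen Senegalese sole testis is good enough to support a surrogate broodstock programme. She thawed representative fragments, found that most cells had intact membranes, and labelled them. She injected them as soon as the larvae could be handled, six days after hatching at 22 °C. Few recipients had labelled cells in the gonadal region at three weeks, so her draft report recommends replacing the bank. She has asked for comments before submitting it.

The recommendation is premature, because even sound cells incorporate poorly in larvae this young. Their immature immunity makes them seem ideal, yet about a tenth positive is the most one should expect. Recipients just entering metamorphosis should yield nearer a quarter. Her result could therefore reflect the injection date alone.

She should keep the bank and repeat the test at about 10 days after hatching at 22 °C. Daily staging will let her select larvae close to 5.2 mm at the first signs of metamorphosis, including early eye migration. She should not wait for full settlement, since incorporation falls again in older fish.

The rest of her procedure should stay the same, with replicate batches reared at about 20 °C beside uninjected siblings. After three weeks, she should report positives divided by larvae examined, and give survival separately. Because the timing has limited support, a parallel day-6 group would be a useful check. Poor uptake in correctly staged fish would justify investigating the cells and the injection technique. Good uptake would support keeping the bank, although donor gamete production would still need confirming.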